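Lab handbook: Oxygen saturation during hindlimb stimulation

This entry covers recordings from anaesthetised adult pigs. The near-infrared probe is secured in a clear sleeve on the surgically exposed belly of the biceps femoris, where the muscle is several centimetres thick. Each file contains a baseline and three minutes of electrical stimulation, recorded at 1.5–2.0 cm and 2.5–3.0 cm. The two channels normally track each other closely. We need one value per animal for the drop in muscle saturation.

When a probe sits on skin, underlying fat can blunt both channels alike, so matching traces still need checking against adipose thickness. Here the probe rests on the muscle itself. No subcutaneous fat lies in the light path, and the ordinary analysis applies.

1. Inspect the raw amplitudes for jumps, and check the notes for bleeding under the sleeve. Contractions can shift the probe, and pooled blood can distort the signal.
2. For each channel, calculate SmO2 = 100 × HbO/(HbO + HbR), using the oxygenated and deoxygenated concentrations. Both include myoglobin, because the instrument cannot separate it from hemoglobin.
3. Subtract the mean at the end of stimulation from the baseline mean. Use the same time windows throughout so that animals are comparable.
4. Report the drop from one channel chosen in advance, and give the other as a consistency check. Their agreement shows that the choice made little difference.
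5. Describe the result as local muscle desaturation and state the probe placement. This tells readers why no adjustment for adipose thickness was needed.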